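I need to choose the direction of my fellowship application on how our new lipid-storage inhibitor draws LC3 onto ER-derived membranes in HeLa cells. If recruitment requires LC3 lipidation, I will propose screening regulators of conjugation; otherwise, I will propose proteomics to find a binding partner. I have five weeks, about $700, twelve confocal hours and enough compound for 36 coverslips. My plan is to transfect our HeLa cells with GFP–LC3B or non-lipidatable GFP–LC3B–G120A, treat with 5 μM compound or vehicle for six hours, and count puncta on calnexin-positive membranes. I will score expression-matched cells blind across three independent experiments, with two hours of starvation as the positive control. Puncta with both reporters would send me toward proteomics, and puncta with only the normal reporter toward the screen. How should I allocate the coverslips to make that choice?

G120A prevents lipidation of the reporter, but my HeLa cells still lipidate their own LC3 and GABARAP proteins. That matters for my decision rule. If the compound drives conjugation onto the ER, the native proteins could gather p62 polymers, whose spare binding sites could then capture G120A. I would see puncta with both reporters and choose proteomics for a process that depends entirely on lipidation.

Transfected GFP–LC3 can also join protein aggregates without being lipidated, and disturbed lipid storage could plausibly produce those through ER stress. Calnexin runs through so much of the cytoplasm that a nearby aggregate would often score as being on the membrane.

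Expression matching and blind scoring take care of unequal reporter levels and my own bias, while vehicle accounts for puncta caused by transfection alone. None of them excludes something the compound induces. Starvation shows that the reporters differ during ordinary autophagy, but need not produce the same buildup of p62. Native LC3 could mislead me in the other direction too. If docking sites are limited and favor the lipidated form, it might keep G120A diffuse even when unlipidated LC3 could be recruited without it. Neither outcome is decisive while the cells can still conjugate LC3, so both reporters need testing where conjugation is absent.

A knockdown could leave enough activity to preserve the ambiguity, so I will obtain an existing ATG5 knockout and its parental HeLa line from another lab. The money will cover shipping and a blot confirming that LC3-II is absent. Each of three experiments will have twelve coverslips, with both reporters tested separately in both lines under vehicle, compound and starvation. That makes 36 at twenty minutes apiece. I will score the increase over each group's own vehicle, using p62 staining to flag aggregates.

If only normal LC3B in parental cells responds to the compound, the screen is justified. If both reporters reach the ER in the knockout, lipidation is dispensable and I will write the application around proteomics.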